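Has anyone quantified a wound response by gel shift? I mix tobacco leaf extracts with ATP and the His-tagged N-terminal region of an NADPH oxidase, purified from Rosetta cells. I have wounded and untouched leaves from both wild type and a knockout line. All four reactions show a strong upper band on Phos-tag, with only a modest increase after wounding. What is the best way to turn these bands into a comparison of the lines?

Score how much the upper band grows during the reaction. Rosetta is an E. coli strain, and E. coli can attach phosphate to proteins that have no kinase activity of their own. The gel cannot distinguish that phosphate from what your extract adds. It would raise all four readings, flatten the fold response and possibly fill the sites you care about. The evidence is too limited to say how likely this is, but checking is easy.

1. Load purified substrate, with and without phosphatase treatment, on Phos-tag and regular gels. Look for an upper band that is specific to Phos-tag and sensitive to phosphatase. If you find none, jump to step 5.
2. Incubate the preparation with alkaline phosphatase in 50 mM Tris-HCl, pH 8.5, plus 1 mM MgCl₂. Try six hours at 37 °C on a small portion, adjusting dose and time until the band fades no further. Include an enzyme-free mock and look for degradation or precipitate. Don't strip the substrate if your kinase needs a priming phosphate.
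3. Capture it again on Ni-NTA, because carried-over phosphatase would undo the kinase's work. This requires a phosphatase without a His tag. Dialyze into a kinase-compatible buffer containing neither EDTA nor phosphate.
4. Run another Phos-tag gel before making aliquots, as some phosphate may survive.
5. Using a single batch, try 2 µg substrate with 30 µg extract protein and 50 µM ATP for three hours at room temperature. Add a tube without extract, and stop a complete reaction immediately for each condition.
6. Work out upper/(upper + lower) for every lane and subtract the matching time-zero value.

Compare these gains for wounded and untouched leaves within each line, side by side on one gel. Confirm even loading on a regular gel and reversal of the new shift by phosphatase. The gains reflect all the extract's kinases and phosphatases together, so they won't identify the enzyme responsible.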